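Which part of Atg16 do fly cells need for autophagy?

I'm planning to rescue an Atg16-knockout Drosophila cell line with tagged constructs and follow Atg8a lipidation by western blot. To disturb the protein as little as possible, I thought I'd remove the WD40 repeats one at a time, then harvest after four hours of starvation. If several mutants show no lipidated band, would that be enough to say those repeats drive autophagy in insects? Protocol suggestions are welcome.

It would not be enough, and the most useful addition is a construct with no WD40 domain at all. With tagged human ATG16L1 in knockout HeLa cells, deleting one repeat essentially abolishes canonical LC3 lipidation, while deleting the whole domain permits it. An unfinished propeller may misfold or block a partner's binding. Whole-domain deletion also delays induced autophagy by hours and lowers basal protein turnover, so one harvest can misrepresent it.

Results differ between labs, and in fly cells you should assume neither outcome. Check it as follows. The amounts come from human cell work, so treat them as starting conditions and use insect-compatible media.

1. Make stable lines expressing full-length Atg16, the whole-domain deletion and each repeat deletion. Keep parental and knockout cells in every experiment.
2. Blot the Atg16 tag and Atg8a after 0, 1 and 6 hours of starvation, with and without bafilomycin. This shows whether each protein is present and supports flux.
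3. Starve for 0, 1, 3, 6, 9 and 12 hours, and blot Atg8a and Ref(2)P, the fly counterpart of p62. This distinguishes a late response from an absent one.
4. Assess basal flux in fed cells with 0.5 μM bafilomycin for 3 hours.
5. For basal turnover, deplete methionine for 30 minutes. Label for 18 hours with 50 μM azidohomoalanine in methionine-free medium containing 10% dialyzed FBS. Chase in 10× methionine for 2 hours, and then for another 12.
6. Fix, permeabilize and click-label with 50 μM TAMRA alkyne for 2 hours. Compare untreated lines by flow cytometry, where greater retention of label means less degradation. Run three independent experiments.

Read the whole-domain line first. If it lipidates Atg8a at any point, drop the claim that your failing mutants identify required repeats, and describe the domain's contribution from that line's timing and basal turnover relative to full-length Atg16.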